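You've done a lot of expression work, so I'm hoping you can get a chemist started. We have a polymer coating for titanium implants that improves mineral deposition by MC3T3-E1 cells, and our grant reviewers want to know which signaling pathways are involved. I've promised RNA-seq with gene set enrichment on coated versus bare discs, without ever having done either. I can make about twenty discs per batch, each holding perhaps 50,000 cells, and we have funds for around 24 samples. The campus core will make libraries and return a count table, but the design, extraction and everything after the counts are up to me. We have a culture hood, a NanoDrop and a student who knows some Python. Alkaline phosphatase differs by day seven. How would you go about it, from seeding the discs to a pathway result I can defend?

I'd compare coated and bare discs at days three and seven in six independent experiments, giving 24 samples. Day three is more likely to catch signaling, while day seven ties it to your alkaline phosphatase result. Use a fresh coating batch and cell culture each time, since those are your real replicates.

Per batch, pool three discs for each of the four samples, leaving eight for alkaline phosphatase and spares. Seed low-passage cells at your established density and keep the medium that gave your effect, typically alpha-MEM with 10 percent serum, 50 µg/mL ascorbic acid and 10 mM beta-glycerophosphate. Always harvest at the same interval after feeding.

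Practice the extraction first, because polymers can interfere with recovery. Move discs to a clean plate to exclude cells growing on plastic, rinse with PBS, and pass the same 350 µL of lysis buffer over all three. Freeze lysates at minus 80, then extract coated and bare together using a micro column kit with DNase. Aim for at least 200 ng with an RNA integrity number of 8 or more, measured by the core because NanoDrop is unreliable for dilute RNA. If yields are poor, try TRIzol or a low-input library kit. Request stranded poly(A) libraries, prepared together, at 25 million reads each.

Your student can analyze the raw counts in PyDESeq2, modeling batch and surface at each day and checking a principal component plot for outliers. Rank all expressed genes by the Wald statistic and run GSEApy prerank with mouse Hallmark and Reactome sets of 15 to 500 genes. Report sets with a false discovery rate below 0.05 that are driven by many genes and move consistently across batches.

Enrichment only nominates pathways, so save money to test the best one on fresh discs with qPCR and an inhibitor on both surfaces. Selectively losing the coating's mineral advantage, without killing cells, is what will convince reviewers.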